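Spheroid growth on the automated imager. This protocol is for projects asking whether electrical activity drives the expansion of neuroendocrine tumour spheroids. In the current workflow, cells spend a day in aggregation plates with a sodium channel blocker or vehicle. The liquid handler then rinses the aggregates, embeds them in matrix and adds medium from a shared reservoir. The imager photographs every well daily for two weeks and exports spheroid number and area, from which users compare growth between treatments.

1. Give the inhibited wells their own reservoir, and keep blocker in their rinses, matrix and feeds until the last image. For sensitive cells, use 1 µM tetrodotoxin. This step matters most, because cells can adapt to a day of silence and become hyperactive once the drug is gone. Plain medium can therefore turn intended inhibition into stimulation.

2. Retain vehicle wells and wells treated for one day only, labelling the latter "washout". If firing drives expansion, expect less growth under continuous block and possibly more after washout.

3. Apply all three conditions to non-excitable cells. They should not respond, so a change warns of an unrelated drug effect.

4. Score the full growth period, and seed dispersed cells for colony counts too. An early viability reading can stay flat even when colony formation changes.

5. Collect spare wells for phospho-CREB before dosing, during block and at several times after washout. An overshoot in this activity marker suggests rebound. Confirm both silencing and overshoot by calcium imaging or patch clamp where possible.

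6. Repeat that check for each new blocker, exposure time or tumour type. The evidence for rebound firing is indirect and comes from small-cell lung cancer, and no recovery interval is known to eliminate it.

7. For follow-up in mice, express PSAM4-GlyR and luciferase, because systemic tetrodotoxin is too toxic. Verify that uPSEM817 silences the cells, since this channel's effect depends on their chloride gradient. Compare ligand and vehicle in tumours with and without the channel.

8. Pilot the ligand at 0.3 mg/kg intraperitoneally, five days weekly, as the effect size is uncertain. Begin on day three for outgrowth or at injection for seeding, and shorten dosing gaps if withdrawal causes overshoot.

9. Report that firing promotes expansion only when verified, maintained inhibition reduces it and the specificity controls are unaffected. Larger spheroids after washout do not contradict that finding.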